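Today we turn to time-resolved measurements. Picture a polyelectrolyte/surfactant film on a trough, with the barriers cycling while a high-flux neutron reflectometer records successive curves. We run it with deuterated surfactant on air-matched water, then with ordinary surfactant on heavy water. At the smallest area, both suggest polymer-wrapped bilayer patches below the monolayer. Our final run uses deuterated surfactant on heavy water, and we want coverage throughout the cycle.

You will be tempted to assign one coverage per barrier position. But swapping isotopes may alter assembly, and two runs agreeing cannot guarantee the third. Forty percent could become undetectable in that final run. So simulate each run across coverages, starting the last with only the monolayer and its bound polymer. At each position, share those layers and the patch thicknesses. Let both the bilayer and its wrapping polymer vary in amount between runs, right down to zero, meaning none resolved. Evidence across systems is thin, so compare against tied amounts and untie them only for a clear improvement.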